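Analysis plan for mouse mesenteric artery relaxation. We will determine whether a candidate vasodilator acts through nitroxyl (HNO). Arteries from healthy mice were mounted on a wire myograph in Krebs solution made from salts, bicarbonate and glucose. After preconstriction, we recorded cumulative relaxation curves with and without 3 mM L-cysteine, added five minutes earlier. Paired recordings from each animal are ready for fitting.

In chelator-free Krebs, even freshly added cysteine can fail to inhibit a known HNO donor, and EDTA restores the inhibition. Overlapping curves will therefore be reported as inconclusive, even if cysteine works in diseased vessels in that buffer. We will then repeat with about 26 µM EDTA throughout. Because the evidence comes from one donor in rat mesenteric arteries, we will check our mouse preparation with Angeli's salt in parallel. Either a rightward shift or a lower maximum will count as inhibition, supporting HNO involvement without proving it.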